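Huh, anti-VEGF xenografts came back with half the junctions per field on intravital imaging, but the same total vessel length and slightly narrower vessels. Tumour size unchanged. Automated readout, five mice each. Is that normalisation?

Not on that evidence alone. Narrower vessels and fewer junctions fit normalisation, as can unchanged tumour size, but pruning half the junctions should usually cost some length too. I'd suspect the segmentation first.

Software can trace one wide vessel as a mesh of small ones, particularly if trained on other image types, adding many junctions but little length. Narrowing alone could then look like lost branching. Control tumours also leak more tracer, and fuzzy edges skeletonise into spurs. Alternatively, thinner, dimmer treated vessels may drop below threshold at their connections. Real remodelling is also possible, if short cross-links were lost or better perfusion revealed previously unfilled vessels.

Count junctions by hand in two raw fields per mouse, blinded, then overlay the skeletons. Zoom in on the widest vessels first, expecting one centreline and one marker per fork. If controls have loops or spurs, try filling small holes, pruning twigs shorter than about one vessel diameter and merging neighbouring junctions. If treated vessels have gaps, try local thresholding. Rerun both groups identically, using images taken soon after injection. These fixes may not suffice, so check on fresh fields that the ratio of automated to manual counts is similar in both groups, and otherwise count by hand. If the halving survives manual counting, with each mouse as one data point, the architecture really has changed.

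To call that normalisation, you need evidence of better function. Look for reduced leakage in any time series you already have, then stain for pericyte coverage (NG2 or alpha-SMA with CD31) and hypoxia. Give any remaining mice pimonidazole at 60 mg/kg an hour before collection, or use CAIX on existing tissue. Timing matters, because the window often lasts only days. Until then, call it reduced branching at most.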